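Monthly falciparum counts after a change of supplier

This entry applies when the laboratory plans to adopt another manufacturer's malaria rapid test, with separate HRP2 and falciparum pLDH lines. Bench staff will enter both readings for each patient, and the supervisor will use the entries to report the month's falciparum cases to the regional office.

1. Check new lots with about ten PCR-confirmed malariae or ovale samples, plus falciparum and uninfected controls. On Bioline P.f/P.f/P.v, some such infections produce only the falciparum pLDH line. Results vary by laboratory, and other brands may or may not share this behaviour.
2. Report that lone line immediately as malaria, species pending, so treatment covering falciparum can start.
3. Obtain expert microscopy or four-species PCR, because a small panel can miss the reaction.
4. Add the case to the falciparum count when that species is confirmed.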